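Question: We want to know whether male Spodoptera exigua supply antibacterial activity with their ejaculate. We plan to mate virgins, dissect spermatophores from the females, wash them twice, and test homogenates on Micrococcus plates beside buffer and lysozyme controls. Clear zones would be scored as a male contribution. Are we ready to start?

Best answer: Your assay detects an activity without identifying its maker, and the sample has touched two possible makers. Secretions picked up from surrounding tissue can survive washing. If female secretions clear the plate, you would credit the male with her defences, and neither control would reveal it.

You can greatly reduce that contact, because interrupting this moth does not stop him from completing a spermatophore. Gently separate each pair five minutes after coupling, leave the male in a clean container, and collect the finished structure with clean forceps. Reject partial ones, using a few pilot pairs to learn the timing. Test virgin tracts from both sexes alongside, since brief coupling could leave traces. Snap-freeze after a short, fixed delay, too. At least one protein is cleaved even without the female, pointing to male proteases, so your active ingredient might change while it waits.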